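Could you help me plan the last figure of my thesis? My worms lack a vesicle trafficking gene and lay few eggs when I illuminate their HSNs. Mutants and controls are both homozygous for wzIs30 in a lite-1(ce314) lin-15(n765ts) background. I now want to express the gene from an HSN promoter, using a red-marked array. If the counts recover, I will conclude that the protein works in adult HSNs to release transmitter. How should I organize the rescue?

Establish the deficit with one copy of wzIs30 before you try to rescue it. Homozygosity causes faulty HSN development in a minority of worms, and your mutation could increase that susceptibility. Your array might then restore laying by protecting development, which you would misread as restored release. Having the same transgene in the controls does not exclude this.

1. Prepare mutant and wild-type parents with and without wzIs30, retaining lite-1 and lin-15 throughout.
2. Cross homozygous transgenic males to hermaphrodites of matching background that lack wzIs30. For the rescue, use mutant mothers carrying your array.
3. Select late L4 daughters with YFP, which excludes self progeny, and sort them by the red marker.
4. After 24 hours on all-trans retinal, score about 20 per group under 60 seconds of blue light. Include no-retinal controls.
5. Image HSN somata, processes and vulval synapses in every group, including rescued animals.

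Remake the crosses for each replicate. If the deficit persists with normal anatomy and the array corrects it, a signaling role in HSN is supported. An adult requirement would still need adult-specific expression.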